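When does "no response" mean "unable to respond"? Embryonic neurons grown on stripes of a guidance protein offer a warning. A coating that repels one population leaves another evenly scattered, probably because it signals too feebly to halt them. With fivefold more protein, those cells gather on the stripes. A test adjusted to one responder can fall short of another's threshold.

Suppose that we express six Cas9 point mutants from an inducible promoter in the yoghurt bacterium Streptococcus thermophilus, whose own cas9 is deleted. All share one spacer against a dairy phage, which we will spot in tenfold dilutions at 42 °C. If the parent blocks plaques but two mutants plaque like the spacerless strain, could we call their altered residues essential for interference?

Here too, a test suited to the best performer is judging the rest, and anything below its threshold will score zero. The parent corresponds to the repelled neurons, and the mutants to the scattered ones, so a merely helpful residue could be labelled essential.

In E. coli type I-E, plaque assays can miss weakened interference entirely, probably because repeated infection overwhelms partial defence. For Cas9 this is a suspicion. Unlike the stripes, it calls for a different challenge rather than a larger dose.

Induce expression before making cells competent. Transform three independent batches with empty vector, a plasmid bearing the protospacer and a functional PAM, and a matching plasmid with a known escape mutation. Include the parent, the spacerless strain and a known weakened mutant to check sensitivity. A reproducible colony deficit confined to the target plasmid, beyond any in the spacerless strain, means that interference survives without that residue.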